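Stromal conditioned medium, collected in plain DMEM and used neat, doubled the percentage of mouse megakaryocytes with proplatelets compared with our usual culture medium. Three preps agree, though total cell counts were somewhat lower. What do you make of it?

My best bet is that the difference comes from the base medium. If your usual medium contains serum and TPO, neat conditioned medium removes both. Serum withdrawal alone can increase proplatelet formation within 24 hours, apparently by holding mature megakaryocytes in G1, the phase in which they extend proplatelets. This doesn't hold in every lab, so check it in your cultures. The lower counts also matter, because losing round cells raises the percentage, although you would need to lose about half the cells to explain the whole doubling. A stromal factor remains possible, but all three preps share these confounders.

I would split one megakaryocyte prep into triplicate wells of four conditions:

- Usual medium provides your baseline.
- Plain DMEM, incubated without stroma and processed identically, is the key missing control.
- Neat conditioned medium repeats your result.
- Conditioned medium with your usual supplements tests whether the effect survives restoring them, and could reveal a stimulant that starvation masks.

Plate equal numbers and score blind at about 6 and 24 hours, recording proplatelet-bearing cells per well, total live cells and viability. Photograph the wells before pipetting, which breaks proplatelets. Meanwhile, check whether absolute numbers rose in your existing data.

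If plain DMEM matches conditioned medium, withdrawal explains it. If only the percentage rises, suspect selective cell loss. If conditioned medium beats its matched control in absolute numbers, follow up with a dilution series and a 3 kDa spin filter, testing the retained fraction in fresh medium to distinguish a secreted protein from nutrient depletion.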